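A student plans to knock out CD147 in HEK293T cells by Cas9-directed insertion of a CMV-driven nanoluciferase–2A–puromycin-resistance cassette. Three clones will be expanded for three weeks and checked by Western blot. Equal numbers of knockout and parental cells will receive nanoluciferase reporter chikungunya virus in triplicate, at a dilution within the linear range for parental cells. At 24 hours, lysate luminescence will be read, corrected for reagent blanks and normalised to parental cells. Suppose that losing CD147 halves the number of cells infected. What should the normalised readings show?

Halving infection would give a reading of about 0.5 if all the light came from the virus. Here, though, your knockout cassette makes the same enzyme as the viral reporter. The clones will express nanoluciferase continuously from CMV, while parental cells make it only when infected. Reagent blanks contain no cells, so they cannot remove this background.

Could it be small enough to ignore? Cassette output equal to just half the parental viral signal would erase the apparent effect. A strong promoter running in essentially every cell could easily exceed that, especially against a subsaturating infection. Three weeks of expansion will not dilute an integrated cassette, and any puromycin selection favours cells that keep expressing it.

I would expect readings of 0.5 plus the ratio of cassette signal to parental viral signal, probably above 1, possibly far above, and varying between clones. Losing CD147 could therefore appear neutral or even seem to help infection. Have the student read uninfected lysate from each clone first. If that background is modest, subtract it clone by clone. If it dominates, count infected cells by viral antigen staining or remake the knockouts without nanoluciferase.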